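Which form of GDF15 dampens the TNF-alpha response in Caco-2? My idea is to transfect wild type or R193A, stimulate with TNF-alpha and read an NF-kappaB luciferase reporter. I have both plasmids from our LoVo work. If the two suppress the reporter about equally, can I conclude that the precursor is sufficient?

No. R193A curbs processing in LoVo, but Caco-2 expressing it still yields mature-sized protein, so equal suppression would leave either form as a possible cause.

Put C-terminal tags on both constructs, express them in Caco-2 and compare the media on one reducing blot. Detect the tag to exclude endogenous GDF15. A mature-sized band in both lanes means the mutant is being cut. Then first try scanning the full precursor for two arginines separated by two residues, treating hits as candidates only. While that band remains, report that R193A suppresses the reporter and leave the active form unassigned.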